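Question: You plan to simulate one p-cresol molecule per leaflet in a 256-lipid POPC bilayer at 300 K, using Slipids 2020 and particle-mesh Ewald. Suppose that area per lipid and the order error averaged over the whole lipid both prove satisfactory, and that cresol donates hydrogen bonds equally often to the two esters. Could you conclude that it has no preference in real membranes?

Model answer: Solute clustering is hardly a worry with only one molecule in each leaflet.

The weakness is that whole-lipid measures are being used to vouch for a small region adjoining a reparameterised one. Refitting can relocate error, and an average changes little when one part improves as another deteriorates.

In this release the headgroup and glycerol improve, while the sn-1 order error grows about fourfold. Area and overall error barely change. The esters also come to share a depth, probably because the backbone steers the chains differently. Cresol may therefore find them more equally accessible than it should, and a real preference could be missed. The conclusion isn't justified, although neither is it shown to be false.

Test the original and updated parameters on pure POPC, with identical settings and 1.4 nm cutoffs. Calculate errors against NMR separately for the headgroup with glycerol, sn-1 and sn-2. Examine sn-1 C2 and C3 for artificial splitting above 0.02. Subtract the sn-1 ester's distance from the bilayer centre from that of sn-2; on structural grounds, the result should be positive beyond its block-averaged uncertainty. These tests favour the original, so repeat the cresol runs with it, and report whether the equal bonding survives.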